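A measurement that cannot separate a structure from its surroundings attributes too much to the structure. The chaperone Hsp70, recovered with salt-washed ribosomes, is readily assigned to the unfinished protein they carry. It can actually be contacting the ribosome itself, probably at a surface bared during purification.

Similarly, phage left on the outside of mammalian cells forms plaques just as internalized phage does. Unless it is displaced before the cells are broken open, uptake is overestimated.

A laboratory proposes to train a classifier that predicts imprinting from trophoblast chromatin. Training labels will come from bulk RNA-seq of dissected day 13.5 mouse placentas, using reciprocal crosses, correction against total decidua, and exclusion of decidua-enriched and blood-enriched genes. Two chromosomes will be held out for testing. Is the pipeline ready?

Maternal cells on the invasive surface correspond to the external phage, and their RNA, like Hsp70, risks being given to the wrong owner. The classifier would then learn from false maternal labels, and the held-out chromosomes would share the error.

Total decidua can correct the general allelic balance while missing genes peculiar to this surface layer, probably because the layer is scarce in the reference but follows the fetal tissue. Surviving the filters with strong reciprocal bias is therefore no proof of trophoblast imprinting.

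Before training, mark every novel maternal call as unresolved and withhold it from both classes. Check its location in spatial single-cell data, and label it only after measuring its alleles in cultured trophoblast or verified fetal cells.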